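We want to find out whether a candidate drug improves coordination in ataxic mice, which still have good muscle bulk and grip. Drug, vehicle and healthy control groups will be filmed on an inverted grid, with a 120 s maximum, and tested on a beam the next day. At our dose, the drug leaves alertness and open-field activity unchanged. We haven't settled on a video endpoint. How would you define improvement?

Sedation would be most people's concern, but unchanged alertness and activity make that an unlikely problem.

The harder matter is that you must say in advance what recovery looks like, and it is natural to choose "more securely attached". Recovery can look less secure, however. An impaired individual probably needs every available support, and starts to dispense with some only as ability returns.

If your drug works, treated mice may begin clambering around with their hindquarters swinging free. An endpoint of fewer hindpaw losses would record that as deterioration, and you could discard a useful compound. Latency might show nothing, as even the vehicle group can hang for most of the trial.

Define improvement provisionally as more hindlimb releases and less immobility. Healthy mice let go behind while holding on in front many times more often than ataxic mice, which keep their hindpaws fixed and take short pauses. Have a blinded observer count releases separately from missed grasps and from grip losses that cause a fall. Count and sum pauses, trying a 1 s minimum on coded pilot videos, because a 3 s rule would exceed their average length.

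The evidence is from one model and doesn't establish that treatment reverses the pattern. Use your beam data to check, with Spearman correlations within each group. If releases reflect recovery, they should accompany fewer missteps.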